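Which molecule should carry the label? In one yeast trafficking mutant, tagging the standard Golgi enzymes can yield no strain, probably because the tag weakens an already struggling cell wall pathway. A different Golgi protein tolerates a tag and can mark the organelle instead.

In the parasite Toxoplasma, a fluorescent degradation tag on a kinase can impair gliding before degradation is triggered, probably through its bulk. Destroying the kinase then changes gliding no further, so it seems unnecessary. In both cases, marking a molecule apparently compromises it.

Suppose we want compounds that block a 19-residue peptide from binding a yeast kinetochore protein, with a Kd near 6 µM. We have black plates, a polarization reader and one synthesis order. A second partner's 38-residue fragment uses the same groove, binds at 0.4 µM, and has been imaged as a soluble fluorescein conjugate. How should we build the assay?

Something here must wear a dye, and any attachment can change how its carrier behaves. Our short peptide, like those Golgi enzymes, is the obvious carrier, but labelling might make it insoluble. That is only a suspicion. Its weakness is certain: 1 µM protein binds about a seventh of it, and adding more makes inhibitors look feebler.

The tracer need only report on the groove, so label the 38-residue fragment. Measure its Kd, and expect to use about 0.45 µM protein with 0.1 µM tracer. Order the short peptide unlabelled, titrate it to about 120 µM, and require polarization to fall toward the free-tracer value.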